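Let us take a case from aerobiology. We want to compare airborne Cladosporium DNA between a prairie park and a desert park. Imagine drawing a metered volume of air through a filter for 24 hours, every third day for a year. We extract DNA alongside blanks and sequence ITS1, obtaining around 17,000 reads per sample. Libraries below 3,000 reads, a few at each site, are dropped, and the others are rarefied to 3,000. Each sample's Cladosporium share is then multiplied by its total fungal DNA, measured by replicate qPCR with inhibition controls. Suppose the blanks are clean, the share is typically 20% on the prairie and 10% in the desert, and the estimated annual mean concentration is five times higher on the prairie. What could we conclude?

Rarefying draws reads at random, so it preserves a taxon's expected share while adding a little noise. We might worry about discarding over four fifths of our reads, and for a fungus seen only once or twice per library that would matter. But 3,000 reads still give us about 600 Cladosporium reads on the prairie and 300 in the desert. The sampling error is roughly 0.7 and 0.5 percentage points per sample, favours neither site, and shrinks further over some 120 sampling days. It cannot produce a fivefold difference.

Multiplying each share by total fungal DNA then gives us an amount per volume of air, so a high value cannot simply reflect the scarcity of other fungi. Our blanks and inhibition controls support that measurement.

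We can conclude that, over this year, the air at the prairie park carried about five times as much Cladosporium DNA on average. Roughly a factor of two comes from its larger share, and the remaining factor of about 2.5 from more fungal DNA overall.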